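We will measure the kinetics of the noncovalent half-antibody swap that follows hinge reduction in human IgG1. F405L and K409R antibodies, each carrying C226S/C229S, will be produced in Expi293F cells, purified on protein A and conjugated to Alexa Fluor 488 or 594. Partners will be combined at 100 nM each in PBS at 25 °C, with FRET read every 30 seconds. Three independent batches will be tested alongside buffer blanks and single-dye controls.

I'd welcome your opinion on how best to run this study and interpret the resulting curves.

My first question is whether a serine hinge is a fair stand-in for a reduced one. Ordinary controlled exchange uses native-hinge antibodies plus reductant, and relies on the halves then being held together mainly by their CH3 domains. These mutants keep that interface, along with C220 for the light-chain disulfide. To mislead me, the serines would have to change dimer stability appreciably compared with free cysteines, which is unlikely for such a conservative change in a flexible segment far from CH3. Half-antibody bands on a nonreducing SDS gel would be expected, so I would judge integrity by size exclusion.

The FRET method also relies on the dyes leaving that interface alone. Heavy lysine labelling could disturb it or cause aggregation, but at roughly one to three dyes per antibody, spread over many accessible sites, I expect little effect. Matching rates at two labelling levels would confirm that.

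So I would run this as planned, without reductant. I would neutralise the protein A eluates promptly, remove aggregates and free dye, equilibrate the partners separately at 25 °C, and mix them in low-binding vessels with a known dead time. The single-dye controls will correct for bleed-through, direct acceptor excitation and bleaching, while a pre-equilibrated mixture will define the endpoint.

I expect donor emission to fall and sensitised acceptor emission to rise to a plateau as the favoured heterodimer accumulates. I would start with a single exponential and repeat at a few concentrations. A nearly unchanged rate would indicate that dissociation of the slower parent limits exchange, which is the likeliest result, so I would not report it as an association constant. The curves should fairly describe the noncovalent swap after hinge reduction under these conditions, with reduction and reoxidation times excluded by design.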